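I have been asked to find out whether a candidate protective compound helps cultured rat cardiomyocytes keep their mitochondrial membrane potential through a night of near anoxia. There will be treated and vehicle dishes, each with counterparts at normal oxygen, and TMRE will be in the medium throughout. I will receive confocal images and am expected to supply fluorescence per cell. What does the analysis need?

In severely hypoxic worms, TMRE also stains puncta, which in muscle nearly all coincide with mitochondrial protein aggregates. That isn't established for mammalian cells, so I'll look, counting blind in every group. Whether such staining reflects potential is unknown, so I can't automatically keep or discard it. If puncta are common anywhere, I'll compare intensities with and without them at identical settings. Should the conclusion change, I'll give hypoxic cells FCCP and confirm that ordinary staining collapses. Persisting puncta would support exclusion. Vanishing ones may be real signal, and I'd then report both results as unresolved.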